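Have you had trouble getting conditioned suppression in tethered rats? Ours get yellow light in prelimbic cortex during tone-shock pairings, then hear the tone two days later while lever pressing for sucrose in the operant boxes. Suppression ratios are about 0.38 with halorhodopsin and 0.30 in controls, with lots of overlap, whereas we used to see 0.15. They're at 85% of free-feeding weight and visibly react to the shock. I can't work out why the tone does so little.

Since your controls have weakened too, I'd look at the shared procedure first. My best bet is that tethering weakens conditioning or its transfer. Rats trained with a cable and visible yellow light, then tested without them, get only part of the cue they learned. Light that comes on with the tone can also overshadow it. Cover the connections with black heat shrink, add a constant masking light, and give three or four tethered habituation sessions, keeping the cable on for both training and test.

Next, check the tone itself. If conditioning and testing use different boxes, measure it at head height in both and match the frequency and level, around 75 to 80 dB. Count any tone preexposures too, since more than a few can cause latent inhibition. Third, a visible reaction doesn't guarantee an effective shock, so clean the grids and measure the current. About 0.5 to 0.6 mA for 0.5 to 1 s is typical. Hunger is an unlikely explanation if you also got 0.15 at 85%.

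Before running anything, look at the first test trial and the raw press rates. Strong initial suppression that fades means averaging over extinction is hiding the effect, while low pretone rates make the ratios unreliable. In that case, retrain on VI 60 s until pressing is stable, with a recovery session between conditioning and test.

If suppression is weak from the outset, pilot four to six rats each untethered, tethered without light, and tethered with light. That separates the cable from the light, and poor suppression in all three points to the tone or shock. As a fallback, condition in the operant boxes or add a second day of pairings. Aim for controls around 0.15 to 0.2 before judging halorhodopsin, bearing in mind that prelimbic inhibition often spares simple tone-shock acquisition.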